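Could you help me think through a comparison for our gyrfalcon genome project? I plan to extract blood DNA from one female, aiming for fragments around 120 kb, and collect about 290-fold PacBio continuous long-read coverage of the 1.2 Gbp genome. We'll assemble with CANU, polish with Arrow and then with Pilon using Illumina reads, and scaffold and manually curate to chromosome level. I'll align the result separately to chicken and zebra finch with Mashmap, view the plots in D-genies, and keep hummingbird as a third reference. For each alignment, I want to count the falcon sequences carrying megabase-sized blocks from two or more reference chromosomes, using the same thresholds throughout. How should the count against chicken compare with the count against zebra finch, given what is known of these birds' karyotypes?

Your count depends mainly on which lineage did the fusing. Chicken (2n = 78) and zebra finch (2n = about 80) both retain something close to the ancestral avian karyotype. Gyrfalcon has about 52 chromosomes, largely because microchromosomes fused to each other and to larger chromosomes in the falcon lineage. Those joins should appear against either reference, even though falcons are more closely related to songbirds.

The references do differ slightly. Chicken chromosome 1 corresponds to finch 1 and 1A, and chicken 4 to finch 4 and 4A. These add to the finch count only if a falcon sequence spans both parts and is not already counted. Falcons also have ancestral chromosome 1 split, and the chromosome 4 fusion arose on the chicken side, so little difference should result. Greater divergence from chicken could push a marginal block below threshold, but most fused segments span several megabases.

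Assembly misjoins could mimic fusions, but it would take several to distort the picture, which is unlikely with long reads at this depth and manual curation. They would also generally raise both counts together. Checking for reads spanning each junction is sufficient precaution.

Expect the two counts to be equal or within one or two of each other, at very roughly seven to ten sequences each, involving mostly the same falcon chromosomes. Hummingbird should give much the same picture. Exclude unplaced reference scaffolds and inspect any Z/W cross-matches so that they are not counted as fusions.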